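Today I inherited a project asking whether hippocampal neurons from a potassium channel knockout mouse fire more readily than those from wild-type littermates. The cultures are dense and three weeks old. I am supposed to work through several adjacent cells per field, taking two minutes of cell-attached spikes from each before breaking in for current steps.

Working quickly could confound genotype with my own handling. Each approach and seal can mechanically send calcium spreading through neighbors, raising responders' excitability for minutes. Bath solution in the tip is no protection, and input resistance won't reveal it.

For both genotypes, I'll let 10 minutes pass after the newest seal, restarting after misses, before even logging cell-attached spikes. Five is the floor. This timing comes from neighboring cells in rat cortical cultures, so I'll check pilot pairs against their own baselines at 2, 5 and 10 minutes.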